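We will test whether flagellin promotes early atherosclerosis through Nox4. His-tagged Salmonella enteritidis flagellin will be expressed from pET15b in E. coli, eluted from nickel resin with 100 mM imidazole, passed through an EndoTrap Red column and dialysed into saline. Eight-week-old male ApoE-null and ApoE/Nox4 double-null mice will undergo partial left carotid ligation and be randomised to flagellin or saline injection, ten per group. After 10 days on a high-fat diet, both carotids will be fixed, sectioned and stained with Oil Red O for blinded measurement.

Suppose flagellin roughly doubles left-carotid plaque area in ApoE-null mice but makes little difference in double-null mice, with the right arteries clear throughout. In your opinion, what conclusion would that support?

The first alternative I would consider is endotoxin, since your protein comes from E. coli and nickel purification alone leaves plenty behind. Lipopolysaccharide can accelerate atherosclerosis, and TLR4 signalling can also involve Nox4, so the knockout would not distinguish it from flagellin. However, you have included a dedicated removal step, which typically cuts endotoxin by one to several orders of magnitude. As a rough estimate, a few micrograms of protein carrying a residual 0.1–1 endotoxin unit per microgram would deliver a nanogram of lipopolysaccharide or less. Driving plaque growth in mice generally takes microgram doses, whereas flagellin is itself a potent TLR5 agonist at the amounts normally injected. The cleanup would have to fail badly for endotoxin to explain a doubling. An endotoxin measurement on the final batch is worth recording, but contamination is an unlikely explanation.

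The other issue is whether double-null mice have room to respond. If Nox4 loss nearly abolished lesions, or enlarged them to a ceiling, a missing flagellin effect would say little about the pathway. Your saline-treated double-null group shows this directly, and measurable, submaximal lesions there would settle it. The clear right carotids are expected after only ten days, because the ligated side has the disturbed flow that makes lesions develop so quickly.

I would conclude that flagellin accelerates early, lipid-rich lesion formation under disturbed flow in male ApoE-null mice, and that this acceleration depends largely on Nox4, provided the genotype-by-treatment interaction bears out the contrast. That supports your hypothesis. Because the knockout affects the whole animal, it does not identify the responsible cell type or demonstrate direct coupling between TLR5 and Nox4, and it does not show that flagellin initiates plaque in arteries with normal flow.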